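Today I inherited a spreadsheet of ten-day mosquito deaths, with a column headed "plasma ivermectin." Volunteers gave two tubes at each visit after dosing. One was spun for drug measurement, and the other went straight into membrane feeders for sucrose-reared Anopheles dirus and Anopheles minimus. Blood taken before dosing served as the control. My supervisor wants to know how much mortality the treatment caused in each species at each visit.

That column heading makes me check what the mosquitoes actually swallowed. Had they been fed plasma, I would expect too little killing in dirus and too much in minimus relative to whole blood, with nothing odd in the controls. But only the chemistry tube was spun. The feeders held fresh whole blood, so that bias has no way in.

Diet is straightforward as well. Vitamins continued until fasting can make dirus seem less susceptible, which is why any supplement meant to help survival should end 48 hours after emergence. These adults were reared on sucrose.

I'll do the ordinary analysis. For each species, volunteer and visit, I'll calculate mortality M among engorged females and take baseline mortality b from the corresponding pre-dose feed. Treatment-attributable mortality is (M − b) / (1 − b). I'll plot that against time since dosing, with intervals that account for repeated feeds from the same volunteer.

The drug measurements can appear alongside, labelled as plasma concentrations. The mortality figures need no meal correction or extra feeds, so I can start on them today.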